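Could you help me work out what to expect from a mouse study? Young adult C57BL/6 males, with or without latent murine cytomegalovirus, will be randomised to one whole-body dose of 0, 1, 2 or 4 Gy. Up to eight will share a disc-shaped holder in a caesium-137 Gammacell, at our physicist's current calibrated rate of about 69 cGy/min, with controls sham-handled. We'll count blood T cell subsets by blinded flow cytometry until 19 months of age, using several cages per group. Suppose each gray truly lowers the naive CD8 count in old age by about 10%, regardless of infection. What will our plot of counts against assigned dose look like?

You would expect a steady decline, with naive CD8 counts in old age at about 100%, 90%, 81% and 66% of the sham value for 0, 1, 2 and 4 Gy.

That could be distorted if the mice received doses far from those assigned, for example by shielding one another in the holder. However, caesium-137 gamma rays penetrate a mouse easily, and positional differences should be roughly 5–10%. Even a 10% error at 4 Gy changes the count by only about 4%, against a 34% treatment effect. Exposures last about 1.4 to 5.8 minutes, so a few seconds of source travel adds little, and the current calibration covers source decay.

The straightforward prediction therefore holds. Expect a gently flattening downward curve on a linear axis, or a straight line on a logarithmic one, with individual mice scattered around it. If latent infection changes the baseline count, the infected and uninfected lines will sit at different heights but run parallel on the log plot.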